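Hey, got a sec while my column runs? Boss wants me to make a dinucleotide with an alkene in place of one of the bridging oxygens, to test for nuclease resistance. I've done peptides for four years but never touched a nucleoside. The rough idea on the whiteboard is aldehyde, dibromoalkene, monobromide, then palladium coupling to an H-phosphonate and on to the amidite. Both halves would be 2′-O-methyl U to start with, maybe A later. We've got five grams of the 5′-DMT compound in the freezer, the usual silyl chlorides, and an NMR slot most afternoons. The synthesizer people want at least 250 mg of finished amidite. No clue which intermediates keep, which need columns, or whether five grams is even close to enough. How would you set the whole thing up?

Add one step to the whiteboard: benzoylate uracil N3 before freeing the 5′-hydroxyl. Otherwise, oxidation and dibromoolefination of 2′-O-methyl U can give mostly a polar dead end, possibly because the base reacts with the aldehyde. Thymidine procedures omit this protection.

Five grams (about 9 mmol) is borderline. You need roughly 0.25 mmol of amidite, and I'd budget about 35% from silyl ether to dibromide and 5% overall. Put 3.5 g into the alkene half, keep 1.5 g for the H-phosphonate, and allow six to eight weeks. Order more now, and read Hayes's papers on vinylphosphonate-linked nucleotides.

Silylate with TBDPSCl and imidazole in DMF, then treat with benzoyl chloride (1.5 equivalents) and DIPEA (1.8) in pyridine for 3 to 4 hours at room temperature. Work up, remove the DMT with 3% trichloroacetic acid in dichloromethane and triethylsilane (3 equivalents), and column. Check by NMR that the NH is gone. The benzoyl stays until the oligo's final ammonia treatment.

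Oxidise with IBX (2.5 equivalents) in acetonitrile at 85 °C for two hours behind a shield, then chill and filter, or use Dess-Martin (1.3). The aldehyde hydrates and dislikes silica, so dry it by evaporating from toluene and add it the same day to premixed carbon tetrabromide (2 equivalents) and triphenylphosphine (4) in dichloromethane at 0 °C, then stir for two hours at room temperature. Dimethyl phosphite and triethylamine in DMF then give mainly the E bromide, with a vinyl coupling near 14 Hz. Column both bromides, removing the Z isomer carefully. These and the alcohol keep in the freezer.

Make the H-phosphonate fresh, as a neutral diester, by hydrolysing the 3′-methyl phosphoramidite with tetrazole and wet acetonitrile. Buying that amidite saves a step and your DMT stock. Couple 1.3 equivalents using 10 mol% palladium acetate, 20 mol% dppf and excess propylene oxide in degassed THF, sealed at 70 °C. Expect two phosphorus diastereomers, which you can carry on together. Check that the synthesizer people can accommodate methyl deprotection; cyanoethyl is easier for them but more fragile for you.

Column the dimer, desilylate with triethylamine trihydrofluoride plus triethylamine, column again and stockpile here. Phosphitylate just before delivery with the cyanoethyl chlorophosphoramidite (1.5 equivalents) and DIPEA (4), then run a quick column and store under argon at −20 °C. Phosphorus NMR should show signals near 150 and 20 ppm.

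Pilot each step on 50 to 100 mg, and put 1% triethylamine in the eluent for DMT compounds, keeping the H-phosphonate's contact brief. Leave A until U works.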